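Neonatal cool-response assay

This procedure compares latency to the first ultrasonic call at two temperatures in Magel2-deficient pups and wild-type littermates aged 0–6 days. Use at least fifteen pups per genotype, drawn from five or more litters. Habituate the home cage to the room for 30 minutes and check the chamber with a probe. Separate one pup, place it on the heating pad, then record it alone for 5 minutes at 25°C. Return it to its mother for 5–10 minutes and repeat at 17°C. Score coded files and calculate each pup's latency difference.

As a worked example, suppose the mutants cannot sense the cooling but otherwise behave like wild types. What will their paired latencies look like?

Newborn mice regulate their temperature poorly and depend on the nest for warmth. Cooling of the skin is a major trigger for their ultrasonic calls, so a normal pup usually starts calling sooner at 17°C than at 25°C. Pairing the recordings makes each pup its own reference, and the heating pad gives the trials a similar thermal starting point. A pup that cannot sense the difference experiences essentially the same isolation twice.

Because 17°C always comes second, consider whether a repeat separation could itself shorten latency and make such a pup appear responsive. Brief reunion with the mother can increase subsequent calling, an effect called maternal potentiation. However, it is mainly a feature of older pups, particularly rats in their second week, and is weaker and less consistent in mice. At 0–6 days, calling is driven largely by immediate temperature and touch, and 5–10 minutes back in the nest allows the pup to rewarm and settle. Any order effect is therefore unlikely to approach the size of a normal cool response.

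Expect the mutants to have similar latencies at the two temperatures. They will still call, and their 25°C values should be broadly like those of their littermates. Latency is noisy, so some individuals will call sooner on the second trial and others later, but their differences (17°C minus 25°C) should scatter around zero. Wild-type differences should be mostly negative.

On a plot joining each pup's two values, the wild-type lines will generally slope downward toward 17°C, while the mutant lines will show no consistent direction. Compare the paired differences directly between genotypes, accounting for litter and age. The sensory deficit appears as a loss of the normal shortening in latency.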